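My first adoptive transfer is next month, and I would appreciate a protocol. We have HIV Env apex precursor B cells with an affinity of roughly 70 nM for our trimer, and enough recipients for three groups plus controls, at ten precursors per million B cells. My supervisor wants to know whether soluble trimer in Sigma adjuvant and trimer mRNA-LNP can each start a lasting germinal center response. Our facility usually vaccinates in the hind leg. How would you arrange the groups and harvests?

Give the protein intraperitoneally and analyze spleens, give the mRNA intramuscularly and analyze inguinal nodes, and use your third group for intramuscular protein as a route control. Putting everything in the leg looks fairer, but this protein formulation may yield almost no donor cells or specific IgG there. Intraperitoneally, the same dose can bring donors to a few percent of germinal center B cells.

1. On day −1, transfer the cells, including spare recipients. Check their spleens on day 0 to confirm the starting frequency.
2. On day 0, prepare each protein dose from 10 μg of trimer in 100 μL of PBS plus 100 μL of Sigma adjuvant. Mix for no less than 25 minutes.
3. Using a 26–27G needle angled at about 30°, inject the entire 200 μL into the peritoneal cavity through the lower right abdomen.
4. Put 10 μg of mRNA-LNP, in 100 μL total, into the thigh muscles. Give the route controls 10 μg of adjuvanted protein there too, agreeing all volumes with your facility.
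5. Set up an intraperitoneal positive control with about 100 precursors per million.
6. Harvest on day 8 to see early protein priming, on day 13 to compare groups, and on day 42 to answer the question about durability. Save serum each time.
7. Divide donor germinal center B cells by all germinal center B cells and multiply by 100. Specific donors should bind the trimer probe and fail to bind its epitope knockout.
8. If the protein seems inactive, consult the positive control and epitope-specific IgG before believing it. Host germinal centers can develop without an intact target epitope.

Tell your supervisor that the main groups compare complete regimens, differing in route, tissue, effective dose, and membrane anchoring. The route advice rests on limited mouse evidence with one trimer and adjuvant, and your third group will show whether it holds for yours. It does not predict failure in primates.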